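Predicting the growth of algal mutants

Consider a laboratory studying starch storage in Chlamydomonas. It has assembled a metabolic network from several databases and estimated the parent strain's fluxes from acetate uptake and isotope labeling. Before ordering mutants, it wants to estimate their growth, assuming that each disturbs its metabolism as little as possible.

The answer depends on how disturbance is measured. Minimization of metabolic adjustment (MOMA) adds up absolute or squared flux changes. Yet a reaction written with smaller coefficients carries a numerically larger flux and therefore costs more to alter. Chemically equivalent networks can thus favor different detours and even disagree about lethality.

Minimization of Metabolites Balance compares total production of each intracellular metabolite. Production is coefficient times flux, so arbitrary scaling drops out.

First express every reversible reaction as two nonnegative fluxes, in both the stoichiometric matrix S and the parental distribution w. Define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, including cofactors. Then minimize Σₘ(pₘ + nₘ), where pₘ and nₘ are nonnegative and tₘ(v) − pₘ + nₘ = tₘ(w). Impose steady state, the usual bounds, and zero flux through missing reactions. Biomass flux gives growth.

Inspect solutions for reactions running both ways at once, which fakes production, and repeat with other plausible parental distributions. Scale independence is guaranteed, but evidence for accuracy is narrow and comes from yeast, so compare predictions with known algal mutants.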